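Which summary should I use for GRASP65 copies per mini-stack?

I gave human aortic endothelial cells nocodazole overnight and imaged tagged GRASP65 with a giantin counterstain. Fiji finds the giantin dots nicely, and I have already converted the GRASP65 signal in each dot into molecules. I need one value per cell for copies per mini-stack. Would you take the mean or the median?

**Best answer:** These dots arise as microtubule loss disperses the ribbon into single stacks and, apparently, stable pairs. Pairs may make up half, inflating your mean about 1.5-fold. The median could fall anywhere across the two groups.

Instead, measure each deconvolved giantin dot's length, L, and assign n = max(1, round(L/l)) stacks. Start with l = 0.6 μm, then calibrate it locally. Report Σ molecules / Σ n per cell, plus your paired fraction.

Labs disagree about pairing, so check that long dots are roughly twice as bright and examine some by super-resolution.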